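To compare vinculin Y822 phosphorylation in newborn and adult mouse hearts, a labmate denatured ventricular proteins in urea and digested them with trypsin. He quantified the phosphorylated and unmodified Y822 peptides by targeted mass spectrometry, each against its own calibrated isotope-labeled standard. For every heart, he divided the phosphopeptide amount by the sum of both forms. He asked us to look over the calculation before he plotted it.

His calculation is sound. A vinculin total becomes suspect when it depends on an antibody that overlooks the phosphorylated pool, as happens with V9131 and V4505 on fixed sections of developing mouse heart. He measured digested peptides by mass, so antibody access plays no part, and both forms enter his denominator. Their separate standards account for differences in instrument response.

He should keep the formula, phosphorylated amount divided by phosphorylated plus unmodified amount, and compare the resulting site occupancies between ages with one value per heart.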